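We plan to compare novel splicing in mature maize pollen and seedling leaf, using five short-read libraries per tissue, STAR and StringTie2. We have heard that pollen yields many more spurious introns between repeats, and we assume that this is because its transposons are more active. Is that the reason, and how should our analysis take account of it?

STAR does report false introns between nearby similar repeats, and suspect junctions take a far larger share of spliced alignments in pollen than in leaf. Human cortex shows a similar imbalance, five- to eightfold, between rRNA-depleted and poly(A) libraries. The likely mechanism is that an unspliced repeat read with a few mismatches earns a better score when divided between two copies. Transposon RNA may account for pollen's excess, but that is not established, and our procedure does not depend on it.

Because these junctions can be canonical, reproducible and annotated, we will run EASTR on all ten samples before assembly. It compares 100-base windows around the splice sites, counts genomic copies of the similar sequence and removes suspect alignments. We expect a few percent fewer unannotated introns, at a cost of up to a few dozen reference transcripts per assembly, and will retain the flagged list.

We will report each tissue's flagged fraction, apply the usual junction checks and recount distinct junctions. Whatever the transposons are doing, we will base the splicing comparison on those filtered counts.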